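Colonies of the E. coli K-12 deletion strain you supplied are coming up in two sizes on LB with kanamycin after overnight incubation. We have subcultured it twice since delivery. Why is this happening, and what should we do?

Most likely the deletion slows growth, and the large colonies are suppressor mutants enriched by subculturing. A contaminating resistant strain is the next possibility, followed by uneven or old plates.

Restreak three colonies of each size on fresh LB with kanamycin (25 µg/ml, unless the datasheet differs), and PCR across the deletion alongside a wild-type control.

If the sizes breed true and both carry the deletion, suspect suppressors and keep the small type. Discard any giving a wild-type or unexpected band. If the difference disappears, it was probably the plates or crowding.

Ideally, restart from the original stock, freeze verified isolates in 15% glycerol at −80 °C, and streak afresh for each experiment. If the original is also mixed, send us the lot number, a plate photograph and your PCR results to request a replacement.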